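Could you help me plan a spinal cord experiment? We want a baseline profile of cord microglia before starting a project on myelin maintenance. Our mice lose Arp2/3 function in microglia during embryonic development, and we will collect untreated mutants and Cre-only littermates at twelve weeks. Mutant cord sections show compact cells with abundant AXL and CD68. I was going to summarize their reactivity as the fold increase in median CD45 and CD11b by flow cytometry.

I would replace that readout, because neither marker has to rise. After developmental Arp2/3 loss, reactive microglia can remain CD45-low and separate into CD11b-high and markedly CD11b-low cells. One median would blur those groups, and a CD11b-bright gate would omit one. The evidence is limited to a single mouse model, so treat this as a prediction to test in cord.

Start with live CD45-positive singlets that are negative for CD3, CD19, Ly6C and Ly6G. Leave P2RY12 and TMEM119 out of the gating, as they can also decline. View the full CD11b range beside a fluorescence-minus-one tube before drawing any boundary.

If the CD45-low cells divide, make your main readout the CD11b-low count divided by the sum of the low and high counts, calculated per animal. Give both markers' intensities for each subset, which will also reveal any modest CD45 shift.

Finally, reserve some cord for co-staining to check that dissociation did not cause the loss. Validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 misses cells, use parenchymal PU.1-positive cells instead.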